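Can a modification stay abundant after its signal disappears? Heparan sulfate, a cell surface sugar, carries 3-O-sulfate in several settings, and the protein antithrombin binds only some. Deleting one enzyme can abolish binding yet leave most of the modification intact. A total is only as complete as the range of forms detected.

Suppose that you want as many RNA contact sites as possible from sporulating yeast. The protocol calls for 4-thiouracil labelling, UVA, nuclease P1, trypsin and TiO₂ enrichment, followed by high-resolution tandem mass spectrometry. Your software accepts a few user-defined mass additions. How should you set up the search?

Here again you must choose what counts as the target, and anything outside that definition will seem absent.

| Role | Sugar assay | Crosslink search |
|---|---|---|
| Detector | Antithrombin | Adduct list |
| Expected form | Binding motif | Monophosphate left by P1 |
| Unseen forms | Other motifs | Unlisted adducts |
| Error | Depletion overstated | Contacts undercounted |

Enzyme specificity won't predict the most important addition. On evidence from one laboratory, the most frequent adduct can be a mononucleotide with two phosphates. Its resistance to protein phosphatase indicates that the second is attached to the nucleotide.

Begin with C9H12N2O11P2 (+385.9916 Da) and C9H11N2O8P (+306.0253 Da), both already corrected for H₂S loss. Make them cleavable, allow any residue and at least two missed cleavages, and keep further adducts only if a broad pilot search supports them.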